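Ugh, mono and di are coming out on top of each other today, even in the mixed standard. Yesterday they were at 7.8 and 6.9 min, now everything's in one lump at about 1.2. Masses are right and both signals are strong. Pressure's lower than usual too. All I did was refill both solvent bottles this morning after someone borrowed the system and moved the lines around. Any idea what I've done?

You've most likely got the aqueous and organic lines swapped, so the run starts in strong solvent and both compounds wash straight through. That fits the lump at 1.2 minutes and the lower pressure, especially with acetonitrile. The other good candidate is that both bottles got filled with organic.

Trace each line by hand from bottle to pump inlet, and check that the method still calls for those channels, since the borrower may have changed that too. If the routing is right, make fresh aqueous phase with your usual additive. For a quick check, watch the pressure through a gradient. With swapped lines it will climb where it normally falls, while with organic in both bottles it will stay almost flat.

Once that's corrected, open the purge valve and prime each channel for about five minutes, because the tubing and degasser still hold the wrong solvent. Close it, run 10 to 15 column volumes at starting conditions, and inject the mixed standard. You should get yesterday's pressure back, with di near 6.9 and mono near 7.8.

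If you don't, make sure your own column is still fitted, then measure the flow from each channel, as an airlocked aqueous pump can also leave you running mostly organic. The column is unlikely to be harmed, but rerun today's samples.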